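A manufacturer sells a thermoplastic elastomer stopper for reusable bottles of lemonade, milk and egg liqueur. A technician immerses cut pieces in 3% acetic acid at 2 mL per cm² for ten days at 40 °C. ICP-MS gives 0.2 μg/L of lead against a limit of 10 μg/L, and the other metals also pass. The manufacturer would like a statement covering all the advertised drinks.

**1. Milk and egg liqueur are among the uses, yet only acid was tested. Why does that matter?**

Those drinks call for 50% ethanol, which can pull over a hundred times more lead from some elastomers than acid does. The stopper's fiftyfold margin could therefore vanish. Nickel can rise too. Ethanol might be extracting metals bound in organic additives, although that explanation is unproven.

**2. How should the technician complete the test?**

She should incubate new replicate pieces and blanks in 50% ethanol, in polypropylene tubes, under the original conditions. She then spikes the recovered liquid with ruthenium as an internal standard, dilutes it tenfold with 3.5% nitric acid, and sonicates it at 70 °C for 90 minutes to drive off ethanol. After restoring the volume, she measures by ICP-MS and corrects dilution errors with the standard.

**3. Which numbers belong in the statement?**

Both sets should appear, and the higher value for each element determines whether it passes. Borderline values need repeating. A statement issued today could cover the lemonade, but would have to mark milk and liqueur as untested.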